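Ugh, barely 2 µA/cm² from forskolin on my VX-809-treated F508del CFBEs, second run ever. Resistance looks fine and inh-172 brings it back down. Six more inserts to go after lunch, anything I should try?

Add a potentiator after forskolin, if you aren't already. VX-809 gets some F508del to the surface, but those channels still open poorly, so 2 µA/cm² with forskolin alone is believable. Good resistance and inh-172 block suggest your recording is working.

For this afternoon:

1. Give 10 µM forskolin, wait for the plateau, then add 1 µM VX-770 or 50 µM genistein apically. Finish with 10 µM inh-172 and use that drop as your readout.
2. Use a chloride gradient if your solutions are symmetrical, since CFBEs have little driving force without one. Replace apical NaCl with equimolar sodium gluconate and raise calcium to about 4 mM, because gluconate binds it. Expect a shifted baseline and let it settle.
3. Check that the bath itself is at 37°C, contains glucose, and is gassed with 5% CO2 if bicarbonate-buffered. Leave each insert in VX-809 in the incubator until mounting.
4. If your saline lacks phosphate, include 1.24 mM K2HPO4 plus 2.4 mM KH2PO4 on both sides, reducing KCl to match. Recheck pH and watch for precipitate. Phosphate-free baths can lower VX-809-rescued current, though that's less certain in CFBEs.

Try this on two inserts first, then keep the conditions fixed for the rest if it helps. Include vehicle-treated inserts if you have any, since they tell you whether correction worked. VX-770 sticks to chambers, so wash thoroughly between runs, or use genistein today.

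If the current stays tiny, next time use freshly diluted 3 µM VX-809 for 24 to 48 hours, with 3 µM each of elexacaftor and tezacaftor as a stronger positive control.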